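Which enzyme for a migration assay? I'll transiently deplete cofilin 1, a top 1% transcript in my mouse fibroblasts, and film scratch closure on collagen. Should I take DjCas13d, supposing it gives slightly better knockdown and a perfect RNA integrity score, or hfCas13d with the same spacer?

Best answer: That score is a proxy, and proxies miss whatever fails to trigger their particular signal. Virus-infected plants can look clean by small RNA sequencing, possibly because their defences make few of the fragments being counted.

Here, bystander RNA cutting goes unreported unless rRNA visibly breaks. If it slows your cells, you'll overestimate cofilin's contribution.

Take hfCas13d, because your target is abundant. On such transcripts DjCas13d can dysregulate hundreds of genes despite perfect-looking rRNA, whereas hfCas13d usually changes far fewer for similar knockdown. Results vary by lab, so co-express an untargeted fluorescent reporter and check at 24 to 48 hours whether the targeting guide dims it relative to a non-targeting guide. Then confirm any migration defect with siRNA.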